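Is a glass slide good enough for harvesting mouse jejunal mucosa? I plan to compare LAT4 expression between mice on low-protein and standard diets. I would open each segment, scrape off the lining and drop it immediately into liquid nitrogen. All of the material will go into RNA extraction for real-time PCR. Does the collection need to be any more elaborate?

A slide is fine. Collection becomes a concern when you want to blot LAT4, because the protein in mouse mucosal scrapings can be too degraded to measure. For that job, you would isolate washed villi with cold EDTA and add protease and phosphatase inhibitors. Your samples are going only into real-time PCR, which needs no intact transporter protein, and immediately frozen scrapings yield usable mRNA. Isolating villi would cost time and tissue that you have no need to spend. Scrape, freeze at once and extract the RNA as planned.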